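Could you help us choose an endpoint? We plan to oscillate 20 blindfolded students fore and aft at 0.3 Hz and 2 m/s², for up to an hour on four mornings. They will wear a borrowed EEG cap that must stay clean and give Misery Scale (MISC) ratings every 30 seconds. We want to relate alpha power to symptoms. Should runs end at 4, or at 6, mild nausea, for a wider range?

Ending at 6 would make the cap's safety depend on the unused upper part of a rating scale. Such a scale puts states in order without saying how long the passage between them takes, so several apparently spare steps may be worth only seconds.

Your spare steps lie between mild nausea and retching at 9 or vomiting at 10. Under this motion, some people creep upwards or level off and then escalate abruptly, for unknown reasons. Over four sessions, expect roughly a quarter of participants to retch or vomit within 30 seconds of reaching 6. That estimate is loose, but the wider range could well cost you the cap.

Mild nausea leaves no dependable margin, so stop at the first rating of 4 or higher. Ask students to announce every change immediately, because the whole escalation can fit between prompts. The lower threshold is an untested precaution, so mention vomiting on the consent form and keep a bag within reach. Pilot the rule without the borrowed cap, continue recording after the motion ends, and lower the threshold again if anyone retches.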